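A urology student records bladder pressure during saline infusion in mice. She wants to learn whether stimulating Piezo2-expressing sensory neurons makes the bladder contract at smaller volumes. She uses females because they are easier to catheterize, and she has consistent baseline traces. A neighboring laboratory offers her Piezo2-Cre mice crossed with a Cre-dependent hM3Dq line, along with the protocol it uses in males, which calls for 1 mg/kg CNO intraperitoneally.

**Can she adopt the protocol, perhaps with less drug?**

No. Females expressing hM3Dq throughout the Piezo2 lineage can die at that dose, whichever organ is being measured. Neither large dose reductions nor intrathecal injection has given a usable window, because both can still cause labored breathing. Tolerance in males or Cre-negative females offers no reassurance.

**What should she do instead?**

She should restrict the receptor to afferents of the target organ. Starting with Piezo2-Cre mice lacking the hM3Dq allele, she can inject retrograde AAV-hSyn-DIO-hM3Dq-mCherry into the bladder wall, wait two months, and record before and after CNO. This adapts a colonic procedure that uses 2 mg/kg intraperitoneally, so she must pilot the labeling, dose and timing while watching breathing. She should look for mCherry in bladder-innervating ganglia and check that vagal and upper thoracic ganglia are unlabeled.

**Why include males?**

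They provide a likely positive control. In the colon, restricted activation can sensitize males without clearly affecting females, although the bladder may differ. If males respond and well-labeled females do not, she should test the sex-by-treatment interaction and consider a biological difference, without simply raising the dose.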